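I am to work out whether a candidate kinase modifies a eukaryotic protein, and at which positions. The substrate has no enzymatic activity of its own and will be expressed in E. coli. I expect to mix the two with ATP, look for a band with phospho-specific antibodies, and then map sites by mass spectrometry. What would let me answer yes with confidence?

A band alone wouldn't, because it can't tell me when the phosphate went on. The RNA-binding protein AtUBP1b, which lacks a kinase domain, is already phosphorylated on serine, threonine and tyrosine when purified from E. coli. I can't say how common that is from a lone example, so I have to look at my own material.

The essential thing is a tube without kinase, drawn from the very same preparation and handled identically. It goes into each blot and each mass spectrometry run. Whatever produces the background, that tube measures it.

Before the reactions, I'll examine the substrate itself. The digest is 10 nmol of protein, 2000 units of lambda phosphatase and 50 µL of buffer containing 2 mM MnCl2, held for 1 hour at 30 °C. I'll load roughly 5 µg each of digested and undigested protein for phosphoserine and phosphothreonine blots. An established phosphoprotein, also digested and undigested, will tell me whether the antibodies and enzyme are working.

Then there are three ways forward. With no signal to begin with, I carry on and retain the control, as these antibodies overlook tyrosine and certain other sites. With signal that digestion abolishes, I have real phosphate, so I use digested substrate once the phosphatase is removed or inhibited. With signal that survives, I turn to mass spectrometry or Phos-tag to learn whether it is phosphate or antibody background.

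Could I just digest everything and skip the control? No. AtUBP1b appears to lose only part of its signal, though that is a visual reading of blots, and the fate of its phosphotyrosine is unknown.

If I only wanted to know whether phosphate is gained, gamma-labelled ATP would do, since it shows new phosphate alone. But I need positions, so I'll order paired maps and accept only sites that increase with kinase.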